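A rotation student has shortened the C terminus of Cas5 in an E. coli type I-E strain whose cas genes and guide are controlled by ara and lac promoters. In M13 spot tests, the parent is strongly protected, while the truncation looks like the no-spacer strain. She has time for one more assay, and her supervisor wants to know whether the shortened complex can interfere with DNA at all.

Question 1. Why do the spots leave the matter open?

A weakened complex may give no phage protection, however impressive the parent looks. The likely reason is that plaques develop over many infection cycles, hiding partial defence. Plasmid establishment is decided in a single cell. The supporting evidence is limited, so a known weakened control is useful.

Question 2. What should she do?

She should induce the mutant, parent and no-spacer strain with 1 mM each of IPTG and arabinose before making three or more independent competent batches. Separate aliquots receive about 10 ng of empty, target or escape-mutant plasmid by electroporation, followed by selection. The target needs a functional PAM, and the backbone must coexist with resident plasmids.

Question 3. How does she interpret the colonies?

For each batch, she takes log10(empty efficiency/target efficiency) and subtracts the no-spacer value. The parent should be near 2, and escape should match empty. A reproducible, target-specific reduction means activity, however small. Dead, meaning undetectable here, requires a confidence interval containing zero and excluding roughly 0.5, a working margin. Ambiguous results need repeating.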